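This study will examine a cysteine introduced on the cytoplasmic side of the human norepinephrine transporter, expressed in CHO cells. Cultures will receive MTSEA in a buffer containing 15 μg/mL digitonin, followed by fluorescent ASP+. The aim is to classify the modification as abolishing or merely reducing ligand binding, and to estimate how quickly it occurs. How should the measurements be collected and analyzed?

Titrate digitonin before classifying any inhibition as partial. Reading the bottom of a single MTSEA curve assumes that every transporter was reached. That assumption fails for Cys277 of rat SERT in HeLa cells, where low detergent leaves about half of binding even at 5 mM MTSEA, yet 25 μg/mL gives complete inhibition. This is a reason to check access in the present system, whose required dose may differ.

The design will include 15, 25 and 35 μg/mL digitonin. At each level, both the mutant and the parent without the introduced cysteine will receive a series from 1 μM to 5 mM MTSEA, plus a reagent-free control. Reagent and detergent will be applied together for five minutes at 22 °C and washed away.

Binding will be the endpoint, because permeabilized cells are unsuitable for measuring uptake. Cells will receive 10 μM ASP+ for five minutes, followed by three rapid washes. Image analysis will include the membrane and exclude intracellular signal.

Background will be defined with a saturating concentration of desipramine, an inhibitor suited to this transporter. Remaining binding will equal (treated signal − background)/(MTSEA-free signal − background), with every term measured at the same digitonin level. This keeps signal lost to detergent from being credited to MTSEA.

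The working dose will be the lowest that yields maximal inhibition while retaining specific binding. Rates will be calculated there as k = ln(2)/(t × IC50), with t equal to 300 seconds and IC50 in mol/L. Attribution to the introduced cysteine will require clearly faster inhibition than in the parent at that same dose.

Residual binding that keeps shrinking with added detergent will be treated as incomplete access. The modification will be classified as merely reducing binding only if the residual stays level as both detergent and reagent increase.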